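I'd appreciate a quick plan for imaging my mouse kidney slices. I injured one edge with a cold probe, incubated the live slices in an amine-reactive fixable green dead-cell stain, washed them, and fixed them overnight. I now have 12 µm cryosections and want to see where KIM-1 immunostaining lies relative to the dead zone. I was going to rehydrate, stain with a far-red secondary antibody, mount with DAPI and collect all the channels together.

Your green signal comes from dye that entered damaged cells and bonded covalently to their proteins. Noncovalent nuclear dyes such as SYTOX Green or Hoechst can spread to all nuclei when cryosections are wetted, and so call for imaging dry first. Your amine-reactive label is anchored in place, so go ahead as planned. Rehydrate, immunostain, mount with DAPI and image everything together. Outline the bright green zone, using uninjured tissue to set the background, and measure KIM-1-positive area divided by tissue area at increasing distances from its border.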